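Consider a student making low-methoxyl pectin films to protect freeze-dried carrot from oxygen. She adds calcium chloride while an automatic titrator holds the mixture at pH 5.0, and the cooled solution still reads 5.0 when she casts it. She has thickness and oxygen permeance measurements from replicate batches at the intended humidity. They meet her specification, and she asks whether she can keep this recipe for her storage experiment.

You will remember that chloride causes trouble when it drags the casting pH to pectin's pKa, about 3.5. Equimolar calcium propionate or acetate can then improve the oxygen barrier, probably by freeing more carboxylates for crosslinking. But her mixture stays at 5.0. Work out 1/(1 + 10^(3.5 − 5.0)), and you find 97% already ionized, leaving essentially nothing to recover. She should keep the chloride and proceed. Even in acidic mixtures, the swap's record varies between labs, so check it against a chloride control whenever you do try it.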